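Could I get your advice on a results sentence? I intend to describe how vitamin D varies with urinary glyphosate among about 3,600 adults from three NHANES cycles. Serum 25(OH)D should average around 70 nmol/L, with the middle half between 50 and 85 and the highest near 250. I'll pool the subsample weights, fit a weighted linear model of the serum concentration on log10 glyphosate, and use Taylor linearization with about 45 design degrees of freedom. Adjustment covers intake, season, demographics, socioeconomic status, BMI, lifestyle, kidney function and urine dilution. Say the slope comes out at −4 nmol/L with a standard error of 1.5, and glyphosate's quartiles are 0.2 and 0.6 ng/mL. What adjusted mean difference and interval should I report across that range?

The quartiles differ threefold, or 0.477 log10 units, so the conversion is simple if the slope is trustworthy.

Vitamin D's right tail could make the residuals non-normal. However, Taylor linearization does not require normal residuals, and skew alone does not bias the slope. Distortion would require a few extreme, heavily weighted participants to dominate, which is unlikely among 3,600 people with a nearly symmetric middle half and a maximum near 250.

Handling could also matter, since glyphosate binds glass and metals, and extraction and ionisation can reduce its signal. Isotope-labelled internal standards largely correct such effects, and any constant proportional loss leaves the log slope unchanged. Serum is processed separately, making a shared artefact implausible. The lower quartile lies near the detection limit, so the treatment of nondetects should be stated, but the contrast remains usable.

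The difference is −4 × 0.477 = −1.91 nmol/L, with a standard error of 0.716. Using t = 2.014 for 45 degrees of freedom gives a margin of 1.44. The sentence can read: "Adjusted mean serum 25(OH)D was 1.9 nmol/L lower at the 75th than at the 25th percentile of urinary glyphosate (0.6 versus 0.2 ng/mL; difference −1.9 nmol/L, 95% CI −3.3 to −0.5)."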